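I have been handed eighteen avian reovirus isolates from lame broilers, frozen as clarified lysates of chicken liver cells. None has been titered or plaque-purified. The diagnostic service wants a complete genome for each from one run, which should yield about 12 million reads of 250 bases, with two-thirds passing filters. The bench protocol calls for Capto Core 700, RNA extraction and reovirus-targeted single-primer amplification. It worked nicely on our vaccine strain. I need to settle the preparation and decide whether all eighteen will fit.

What matters most is how many of those reads will be chicken. The resin captures only material under about 700 kDa, so large host RNA probably travels with the virions, and the amplification is too unselective to make up for it. I should expect field isolates to come out around 1–5% viral. Our culture-adapted vaccine strain can hide that, perhaps because its titer is higher. I will therefore deplete host rRNA before reverse transcription, which usually brings the viral share above half.

My order of work will be as follows.

1. I will give each lysate two rounds of resin and extract RNA from the unbound fraction.
2. I will hybridize DNA probes against chicken 18S, 28S and mitochondrial RNAs, then digest with RNase H.
3. I will remove the probes with DNase I and clean up on beads.
4. I will make cDNA, run the single-primer amplification and build libraries.

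Benzonase would add little to this, so I will leave it out.

For 200× mean depth, which should put about 30× on each segment, raw reads per isolate = 200 × 23,500 / (usable read length × passing fraction × viral fraction). At 2% viral, I would need 1.4 million each, or about 25 million altogether, which is twice what I have. With depletion, I could assume 50% for plaque-purified material, but these are uncharacterized, so I will use 10%. That means 280,000 each and about 5 million altogether, leaving room for uneven pooling.

These shares rest on limited evidence and vary widely, so I will first map a small pilot of my own isolates to chicken and virus.

After the full run, I will remove host reads, assemble de novo and look for ten segments totaling about 23.5 kb. I will inspect each segment's coverage, since a high mean can conceal gaps. An oversized assembly with divergent, well-covered copies of the same segments would suggest mixed strains, which may need plaque purification or deeper sequencing.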